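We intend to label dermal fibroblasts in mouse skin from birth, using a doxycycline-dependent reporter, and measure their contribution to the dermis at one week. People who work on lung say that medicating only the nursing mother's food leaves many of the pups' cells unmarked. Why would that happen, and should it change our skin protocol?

A lineage count includes only cells that switched on the reporter, so weak induction can understate a contribution. In first-week Pdgfra-rtTA lung mesenchyme, chow alone labels far fewer cells than chow with pup injection. The cause is unsettled: too little drug may pass into milk, or it may accumulate slowly in the dam. Skin needs its own check.

1. Keep a few pregnant dams on ordinary food, so that induction does not begin prenatally.
2. At P0, inject half of each litter once intraperitoneally with doxycycline at 100 mg/kg (10 µL per gram of a 10 mg/mL solution in sterile saline). This bypasses both possible obstacles. Use a 30-gauge or finer needle and watch for leaks.
3. Give the other half vehicle, so that the comparison shares the same mothers.
4. Provide 625 mg/kg doxycycline chow from P0 to P7 to continue exposure.
5. Include undosed animals of matching genotype to reveal background.
6. At P7, score the labeled fraction of driver-expressing cells, because fate proportions among labeled cells can hide sparse coverage.
7. Adopt the injection unless chow alone gives similar coverage.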